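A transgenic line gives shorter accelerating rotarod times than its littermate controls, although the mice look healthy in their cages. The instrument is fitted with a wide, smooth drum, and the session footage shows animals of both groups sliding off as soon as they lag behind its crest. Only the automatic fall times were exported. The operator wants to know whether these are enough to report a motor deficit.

Use the exported times. They would need supplementing if mice were clinging on and being carried through full turns, since a group that held on longer could then appear better coordinated. The remedy in that case is to score the first turn, the fall and the number of turns together. On this drum, a mouse that loses pace slides off, so there is no clinging phase to separate.

Proceed with the routine checks. Confirm that the ramp was the same for both groups, that the sensors registered correctly, and that genotypes were balanced across lanes. Compare body weights. If many controls lasted to the cutoff, add a session with faster acceleration.

Next, analyze fall latency by genotype and sex, treating trials as repeated measures on each mouse. Give the difference with its confidence interval, and examine improvement over trials as a separate question about learning. If the difference holds, report a rotarod deficit consistent with impaired coordination. Include the drum's diameter and surface in the methods, and mention that the mice did not ride around it.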